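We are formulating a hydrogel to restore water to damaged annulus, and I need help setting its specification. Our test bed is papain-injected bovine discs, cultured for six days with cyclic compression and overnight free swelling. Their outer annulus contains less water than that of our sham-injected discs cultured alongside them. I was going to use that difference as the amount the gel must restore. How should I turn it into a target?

First establish that water is missing. Sham outer annulus can swell during culture while papain tissue stays near native, so closing your gap could overhydrate it. Randomize discs from each animal to sham, papain and day 0, measuring the last at dissection with identical washing. Compare the three within animals. Set the target at day 0 water content, making the deficit day 0 minus papain. If that is negligible, this model offers no annular dehydration to reverse. Findings on swelling are sparse and conflicting, so check your own shams against day 0.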